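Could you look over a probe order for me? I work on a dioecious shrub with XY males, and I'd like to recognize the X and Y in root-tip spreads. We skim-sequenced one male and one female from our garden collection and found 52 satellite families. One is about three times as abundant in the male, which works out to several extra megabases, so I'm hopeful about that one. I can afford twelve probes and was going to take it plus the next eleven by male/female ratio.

Include your favorite, but free at least half the order for families chosen without considering sex bias.

Your ratio is roughly R = (A_male + X + Y)/(A_female + 2X), where A is everything on the autosomes. Two plants can differ by megabases at an autosomal cluster, so neither the threefold ratio nor the size of the excess places that family on Y. Good probes also hide far down your ranking. With 100 units on autosomes, two on X and ten on Y, R is just 112/104. A family that is terminal on X and interstitial on Y could show no bias whatever.

Here is what I would do.

1. Make sure the abundances are divided by library size before taking ratios.
2. Pick up to six families with R ≥ 2, no female reads or R < 0.75. Start with the most abundant at each end, then go rarer. Don't discard strongly male-biased ones for falling below 0.02% of the genome, as they may mark only Y despite their noisy counts.
3. Start the remaining places with any satellites known on sex chromosomes of related plants, even at R near 1.
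4. Next, look for families that share a RepeatExplorer supercluster with ribosomal DNA. They deserve particular attention if silver staining puts a nucleolar organizer on your candidate pair.
5. Use what is left on clearly tandem families, taking your top few by abundance and some around 0.1–0.25%. The biggest may distinguish the pair or just paint all centromeres, and only slides from both sexes will tell.
6. Hybridize several males and females. Include the two sequenced shrubs, whose chromosomes should reveal where those extra megabases sit.
7. Note arm, position and site count along with brightness. Where both X and Y light up, orient them with a second color, and check consistency because X sites can vary too.

Treat the split as a rule of thumb. It comes from a few animal species, and the case for rare families from just one. If your X and Y have barely diverged, no satellite may separate them.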